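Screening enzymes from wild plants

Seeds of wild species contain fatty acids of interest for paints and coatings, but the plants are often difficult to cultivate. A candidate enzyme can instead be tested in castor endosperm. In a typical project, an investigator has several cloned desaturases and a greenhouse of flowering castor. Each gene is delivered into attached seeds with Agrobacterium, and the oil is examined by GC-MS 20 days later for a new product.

Schedule injection for about 40 days after pollination, when the host makes oil most rapidly. Earlier delivery seems to promise more product, but seeds treated at 20–30 days rarely reach harvest, even if they look sound in the first week. Seeds near 50 days are hardier but have little oil left to make.

Next, allow for the loss of somewhat over half the fruits despite careful handling. The number to inject equals the number required divided by both the survival fraction and the fraction of survivors expressing. Twelve samples at 40% survival therefore demand at least 30 fruits.

Grow the bacteria to an optical density of 0.2 and resuspend them in an equal volume of MS medium containing 30 g/L sucrose and 100 µM acetosyringone. Enter the endosperm with a 0.33 mm needle, pierce a pressure vent, and infiltrate about 300 µL. At harvest, verify expression and compare oil and survival with age-matched empty-vector controls.

These conditions have had little independent testing. For an unfamiliar cultivar, try days 35, 40 and 45, following each batch to harvest.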